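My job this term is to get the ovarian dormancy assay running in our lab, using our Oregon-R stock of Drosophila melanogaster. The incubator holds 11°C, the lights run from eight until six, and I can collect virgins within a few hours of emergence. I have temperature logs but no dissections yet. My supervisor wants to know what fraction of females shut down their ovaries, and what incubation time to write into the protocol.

That fraction will depend heavily on when I look, because the deepest arrest is only a passing phase. I should be ready to see yolk in roughly half the females at one or two weeks, in few around three weeks, and in half again by six to nine weeks, although they never leave the cold. A quick check would come too early, and a generous wait would come too late. Those expectations trace mostly to one laboratory, so I have to find the low point in our stock.

First, I will allocate vials to weeks 0, 1, 2, 3, 4, 6 and 9, with week four there to bracket the minimum. Four independent vials of ten per date comes to 280 females, and I need extras for controls and losses.

Second, I will fix the scoring rule. One egg chamber at stage 8 or beyond makes a female positive. I will also write down her most advanced stage and any degeneration. Fresh females should all be negative and those given a week at 25°C should all be positive, which lets me test my eye.

Third, I will plot the positive share p among n females, with standard error sqrt(p(1−p)/n). With forty flies, the 95% margin near one half is about 15 points before vial differences, so I should ignore small wiggles. A real fall would suggest resorption, but I cannot prove that with different females at each date.

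Fourth, I will rewarm a spare group after three weeks and look for some mature eggs within a week. I won't leave that until week six, when recovery can be slow and incomplete.

Finally, I will put the week with the least yolk into the protocol and give my supervisor the yolk-free fraction at that week. I will note that early or late yolk alone does not signal equipment trouble, and that every new strain needs its own curve.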